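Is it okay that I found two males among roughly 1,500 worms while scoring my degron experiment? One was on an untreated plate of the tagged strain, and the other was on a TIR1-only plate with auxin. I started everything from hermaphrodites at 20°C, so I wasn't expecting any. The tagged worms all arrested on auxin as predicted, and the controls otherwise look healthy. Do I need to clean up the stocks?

Yes, that's normal, and your stocks don't need cleaning up. Hermaphrodites produce occasional males through spontaneous X chromosome nondisjunction, typically at about 0.1 to 0.2% at 20°C. Two in 1,500 is 0.13%, right in that range. They also turned up in different strains under different conditions, so nothing points to the tag or the auxin.

With the tagged worms arresting and the controls healthy, your result stands. Note the two males in your records, leave them out of any sex-dependent measurements such as adult size, and keep maintaining the strains by picking L4 hermaphrodites, which won't have mated yet.

If you later see one plate with lots of males, the usual reason is that a stray male mated, since about half of cross progeny are male. It would only be worth investigating if singled L4s repeatedly gave broods with a few percent males or more.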